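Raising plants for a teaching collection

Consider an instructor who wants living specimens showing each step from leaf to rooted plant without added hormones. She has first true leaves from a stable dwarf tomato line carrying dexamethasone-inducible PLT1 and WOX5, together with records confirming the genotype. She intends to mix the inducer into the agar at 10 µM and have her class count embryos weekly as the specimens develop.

The route of delivery matters most. Inducer spread through the agar produces a carpet of tomato structures that remain globular. She should instead soak alginate beads in culture medium containing 10 µM dexamethasone and position one on each leaf's upper surface, over agar without hormones or inducer. The embryos are fewer, but once cotyledonary they can be detached and raised without dexamethasone, giving shoots about eleven weeks after induction. Because the evidence is only qualitative, she should check rooted plants per leaf under both treatments before term begins.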